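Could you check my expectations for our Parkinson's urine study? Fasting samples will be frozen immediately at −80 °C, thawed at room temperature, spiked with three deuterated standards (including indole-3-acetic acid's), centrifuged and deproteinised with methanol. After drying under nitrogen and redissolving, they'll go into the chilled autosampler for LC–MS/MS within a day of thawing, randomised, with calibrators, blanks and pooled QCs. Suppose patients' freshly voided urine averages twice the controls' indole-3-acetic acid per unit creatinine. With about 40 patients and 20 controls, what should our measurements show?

It helps to follow an indole-3-acetic acid molecule from collection onwards. It starts in mildly acidic or neutral urine, where it is mostly a soluble anion, and is frozen before bacteria have time to make or consume much of it. Freezing briefly concentrates the salts and shifts the pH, but at −80 °C its chemistry practically stops.

Its most exposed period is the thaw, when it is warm and has no labelled companion yet. Indoles can oxidise, particularly in strong light or acid, but an hour or so in ordinary urine should cost little, roughly a few percent at most. Once you add the deuterated standard, the two experience the same centrifugation, methanol, drying and autosampler wait, so further losses largely cancel. Nitrogen limits oxidation during drying, and the autosampler is cold and dark. To erase a twofold difference, patients' samples would have to lose half their analyte while controls lost none. Equal fractional losses would preserve the difference, and randomisation spreads the waiting time across both groups.

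The molecule could also gain company, because urine contains conjugates that can release free indole-3-acetic acid, and the standard would not correct for that. The acyl glucuronide is the most labile, but substantial hydrolysis is favoured by alkaline pH and prolonged warmth. Your immediate freezing, brief thaw and chilled storage should keep that contribution small. Creatinine is also stable under this handling.

You should therefore measure about twice as much indole-3-acetic acid per unit creatinine in patients as in controls, with values close to those in fresh urine. Individual values will overlap because diet and gut flora vary, so the observed ratio could plausibly fall between roughly 1.4 and 2.8, but 40 patients and 20 controls will probably show the difference clearly. Mix the thawed samples well and spike them promptly, as planned.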